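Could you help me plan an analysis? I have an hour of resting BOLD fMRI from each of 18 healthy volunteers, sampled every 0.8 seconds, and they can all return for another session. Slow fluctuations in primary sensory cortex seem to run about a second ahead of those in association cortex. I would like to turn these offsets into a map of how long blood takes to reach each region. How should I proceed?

Use the return visit to drive a region synchronously and see whether its resting delays reappear. If they do, the pattern needs no traveling trigger. Your offsets most likely reflect local hemodynamic response timing, which varies by seconds, whereas arterial arrival differs by only about half a second. Calling them travel times would probably overstate travel.

1. Show a wide-field reversing checkerboard, 6 seconds on and 24 seconds off. Visual neural latencies differ by under 0.1 seconds, so the drive is nearly simultaneous.
2. Filter the resting data to 0.01–0.1 Hz and upsample to 0.2 seconds. Each voxel's lag is the τ within ±6 seconds that maximizes corr[voxel(t+τ), reference(t)], using the gray matter mean as the reference.
3. Keep peak correlations above about 0.3, checking this cutoff against an autocorrelation-adjusted null for your scan length. Spurious peaks create false propagation paths.
4. Map checkerboard lags against the activated region's mean time course.
5. Extract resting networks with spatial followed by temporal independent component analysis, and map lags against each network's own time course.
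6. Center the maps, correlate each with the global lag map over shared voxels, and test the Fisher-transformed correlations across volunteers.

Expect moderate agreement for the checkerboard and weaker agreement for single networks. Small networks may span too little lag to be informative, and aligning network offsets to the global map can inflate a composite's agreement.

Because network signals carry similar delays, global signal regression cannot be expected to remove them, even with voxelwise shifts. Before inferring neural propagation, correct for regional timing, approximated by the global lag map.

Direct evidence is limited and other labs' results are mixed, so let your own comparison guide you. Arrival and response delays probably covary, and transport still matters in draining veins. If the maps agree, describe the lags as most likely reflecting regional differences in hemodynamic response timing.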